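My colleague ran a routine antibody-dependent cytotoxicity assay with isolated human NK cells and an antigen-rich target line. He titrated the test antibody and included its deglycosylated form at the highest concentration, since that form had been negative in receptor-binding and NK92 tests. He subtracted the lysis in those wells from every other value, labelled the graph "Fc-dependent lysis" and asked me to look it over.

The subtraction needs redoing. Donor NK cells can respond to antibody too weak to register in either earlier test. Going by trastuzumab, a deglycosylated form may need roughly 200 times the dose yet reach about 40% of the parent's lysis by 1 µg/ml. His supposed background may thus contain real antibody-driven killing.

Other antibodies need their own check. He should run both forms over identical dilutions in each donor and subtract the lysis from effectors and targets alone. He can then report both curves, calling the control inactive only where it sits at baseline.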